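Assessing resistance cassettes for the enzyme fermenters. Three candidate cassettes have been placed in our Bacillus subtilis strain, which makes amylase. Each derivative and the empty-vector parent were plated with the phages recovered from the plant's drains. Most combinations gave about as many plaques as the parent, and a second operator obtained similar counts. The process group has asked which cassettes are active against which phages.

1. Measure phage growth in broth for every combination before dismissing any. Infections that release fewer progeny can still make plaques, whoever plates them, whereas the shortfall compounds measurably in liquid.
2. Match exponential-phase density and induction, and confirm equal growth, because slow hosts can lower yield.
3. Add 0.001 to 0.01 phage per cell to permit several cycles. Put the same dose in sterile broth to measure input.
4. Shake for about three hours. Use a pilot to find when the parent gives at least hundredfold amplification without plateauing, since late sampling hides differences.
5. Remove cells and titer on one permissive, cassette-free strain, so that defense cannot affect counting.
6. Calculate R = final titer / input titer and log protection = log10(parent R / cassette R). Give the mean and uncertainty of three or more biological replicates, comparing within each phage because cycle times differ.
7. Report both assays, reserving "no defense detected" for double negatives. Evidence favoring broth comes from one gene family in enteric bacteria, so Bacillus cassettes may behave differently.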